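Pelleting culture fluid is intended to show how much of the protein Gag has assembled into non-infectious virus-like particles. However, a mutant can yield abundant pelleted Gag without recognisable particles, probably because clumps leave the cell on scraps of membrane that also sediment.

Nicotinamide release is used to follow Sirt4, an enzyme that strips acyl groups from peptides. One peptide also provokes release while remaining unchanged, so product is overestimated, and a peptide-free blank misses the excess. Each readout has a second source that comes with the sample.

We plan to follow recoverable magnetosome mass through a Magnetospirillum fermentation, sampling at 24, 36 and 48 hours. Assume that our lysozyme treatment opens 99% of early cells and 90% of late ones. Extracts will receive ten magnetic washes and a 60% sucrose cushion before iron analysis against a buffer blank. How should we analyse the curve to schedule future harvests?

The curve assigns an entire signal to one product, so any second source that grows over time will look like production.

| Readout | Intended meaning | Other source |
|---|---|---|
| Pelleted Gag | Particles | Probably membrane scraps |
| Nicotinamide | Converted peptide | Side reaction |
| Retained iron | Free magnetosomes | Probably intact cells |

Late samples could be inflated most, encouraging a needless extra day of culture. Sirt4's excess can be calibrated for each substrate, but a fixed correction is unsafe here, because the distribution of cellular iron varies with growth conditions.

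Intact cells can accompany magnetosomes through washing and sucrose, and magnetite may represent merely 25–45% of their iron. A mass balance with equal recovery predicts a 25–45% overestimate at 90% lysis, so worse lysis can resemble better yield.

At each time, count cells before and after disruption to obtain the unlysed fraction, u. Calculate the inflation as 1 + ku/[f(1 − u)], with relative cell recovery k from 0 to 1 and magnetite share f from 0.25 to 0.45. Postpone harvest only for gains beyond that range.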